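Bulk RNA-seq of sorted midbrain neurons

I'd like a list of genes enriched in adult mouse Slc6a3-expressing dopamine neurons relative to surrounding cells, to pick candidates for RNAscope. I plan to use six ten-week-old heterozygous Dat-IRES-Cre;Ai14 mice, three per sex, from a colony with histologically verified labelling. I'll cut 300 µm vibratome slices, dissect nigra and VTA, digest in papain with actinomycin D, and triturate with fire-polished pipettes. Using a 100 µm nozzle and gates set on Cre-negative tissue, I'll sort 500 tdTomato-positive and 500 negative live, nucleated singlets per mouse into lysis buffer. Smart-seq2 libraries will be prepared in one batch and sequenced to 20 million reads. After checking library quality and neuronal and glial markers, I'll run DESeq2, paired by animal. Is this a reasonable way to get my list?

Picture a transcript inside a dopamine neuron, which first has to be in a correctly labelled cell. Ai14 records past Cre activity, so red cells need not all express Slc6a3 today, but verified labelling and dissection of nigra and VTA make that a small concern. The knock-in can alter Slc6a3 expression somewhat, although heterozygotes should keep ample enrichment.

During slicing and trituration, we tear away axons and dendrites along with their RNA. That costs us some transcripts concentrated in processes, but what remains in the cell body is what we most want for RNAscope. Digestion could induce new stress transcripts, which actinomycin D limits. Fragile nigral neurons may also die more readily than VTA neurons, so we could miss some subtype markers. That makes the list less complete without invalidating the strong hits.

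At the sorter, red fragments could pass as cells or cling to glia. Selecting live, nucleated singlets removes much of this material, and the marker checks should expose substantial contamination. RNA released from broken cells could enter both tubes, but the carried volume is tiny and would mostly weaken the contrast. The negative tube will probably be rich in glia because they survive dissociation better, so some general neuronal genes will appear enriched. This would mislead us if we claimed specificity against other neurons, but you asked about surrounding cells, and RNAscope will show which neighbours express each candidate.

Once the cells reach lysis buffer, 500 is ample for Smart-seq2. We lose most nonpolyadenylated RNA and introduce some amplification bias, but both fractions receive the same treatment in one batch. Large neurons contain more RNA than glia, so DESeq2 will report relative abundance rather than molecules per cell, which is suitable for ranking candidates. Pairing by animal matches how the samples were collected.

I would go ahead as planned. I am fairly confident that you will get a useful candidate list, with the remaining risks being some missed genes and some broadly neuronal hits.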